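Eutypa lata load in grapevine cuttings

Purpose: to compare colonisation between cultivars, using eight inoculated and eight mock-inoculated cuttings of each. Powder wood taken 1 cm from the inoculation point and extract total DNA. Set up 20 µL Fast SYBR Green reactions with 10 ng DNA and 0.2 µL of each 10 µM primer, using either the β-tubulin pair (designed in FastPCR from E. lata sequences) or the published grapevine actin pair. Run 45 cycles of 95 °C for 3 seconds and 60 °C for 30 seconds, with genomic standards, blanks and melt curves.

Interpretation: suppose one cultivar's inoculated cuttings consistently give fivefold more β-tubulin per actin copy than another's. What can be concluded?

A fivefold difference in β-tubulin per actin corresponds to about 2.3 cycles at good amplification efficiency. Because both targets are measured in the same extract, differences in overall recovery and loading largely cancel, while genomic standards account for each pair's efficiency.

One possible distortion is off-target amplification. For grapevine DNA or resident fungi to explain the result, they would have to supply about four fifths of the β-tubulin signal in the higher cultivar. Such a signal should be obvious in that cultivar's mock-inoculated cuttings, and often in the melt curves. Primer dimers, already discouraged by the 100 nM primer concentration, would likewise show in melts or blanks. Amplification of fungal DNA by the plant actin pair is unlikely given the sequence divergence, and would tend to compress the difference anyway. The design therefore covers this concern adequately.

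The denominator also deserves consideration, because necrosis can destroy host DNA and raise the ratio without additional fungus. Producing the whole effect would require about 80% less actin per amount of wood in one cultivar, consistently across cuttings. That would imply extensive tissue death at the sampling position, which would be conspicuous and is unlikely from the localized lesions of this slow pathogen. Ordinary cultivar differences in living cell content or actin copy number are also unlikely to approach fivefold.

With clean mocks, the expected melt peaks and values within the standard range, the supported conclusion is that the first cultivar carries about five times more E. lata DNA relative to host DNA, and is more heavily colonised 1 cm from the inoculation point at that sampling time. This indicates weaker restriction of colonisation under these conditions, although it does not by itself rank the cultivars for foliar symptoms or vineyard losses.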